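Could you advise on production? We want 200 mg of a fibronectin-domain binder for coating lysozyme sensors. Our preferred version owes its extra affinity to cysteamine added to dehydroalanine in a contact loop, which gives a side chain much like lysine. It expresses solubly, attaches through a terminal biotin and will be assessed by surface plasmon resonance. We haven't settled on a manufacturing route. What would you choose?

I'd look first at how that side chain gets there. When an improvement comes from reactions that touch the backbone, you cannot assume that the attached group deserves all the credit. A natural residue may match its charge and size while presenting a different shape to the target.

Your intermediate has a flat alpha carbon, and thiol addition restores the stereocenter as a mixture of D and L. Encoded lysine would be entirely L. At one antibody loop site, lysine does not deliver cysteamine's benefit, even after the same chemistry. An active D epimer or a shifted loop might explain this, but neither is proven. For your scaffold it is only a suspicion, though a costly one to ignore if you end up coating every sensor with a weaker binder.

Budget for making the cysteine precursor and modifying it, and regard the extra affinity as belonging to that product for now. Before the large run, prepare small amounts of the parent, the adduct, the lysine variant and the lysine variant taken through both reactions. Measure all four over the same concentration series. The last sample tells you whether treatment alone helps. Adopt lysine only if its affinity and binding kinetics match the adduct's. Otherwise keep the chemistry and measure binding for every scaled batch, since a correct mass says nothing about the D/L ratio.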